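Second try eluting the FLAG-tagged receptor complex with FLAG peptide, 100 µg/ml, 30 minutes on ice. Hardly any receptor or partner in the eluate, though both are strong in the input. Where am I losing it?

Most likely it is still on the beads, since cold peptide elution is inefficient, especially for oligomeric or 3xFLAG receptors.

Blot equivalent fractions of input, flow-through, first wash, eluate and beads stripped in nonreducing SDS buffer. Use 37°C for 20 minutes for multipass receptors, which aggregate when boiled.

If it is on the beads, elute twice with 3xFLAG peptide at 300 to 500 µg/ml, mixing for 30 minutes at room temperature. Keep 150 mM salt and your detergent present, because receptors can precipitate in plain TBS. Fall back on SDS for blots, or 0.1 M glycine, pH 3, neutralized immediately.

If it is in the flow-through, omit DTT, bind overnight or move the tag, which must follow any signal peptide. If it is in the wash, use shorter, milder washes.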